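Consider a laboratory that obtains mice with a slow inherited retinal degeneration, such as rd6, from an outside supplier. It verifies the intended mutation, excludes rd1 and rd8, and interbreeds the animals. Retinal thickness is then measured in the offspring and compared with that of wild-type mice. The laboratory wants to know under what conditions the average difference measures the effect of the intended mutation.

Each offspring's thickness reflects everything it inherits, including alleles nobody assayed. Suppose a fraction f is also homozygous for a severe recessive mutation. If S is thickness with rd6 alone and D is thickness with both, then:

Expected mean = (1 − f)S + fD = S − f(S − D).

Two carriers each transmit the allele half the time, giving f = 1/4. Homozygous *Pde6b* rd10, which can accompany commercial rd6 stock, eliminates the outer nuclear layer by six weeks, so D lies far below S. Measuring more pups cannot remove this bias.

We therefore need f = 0, which noncarrier founders ensure. An exon 7 rd1 test cannot identify them, because rd10 occupies exon 13. Amplify that exon from each founder, Sanger sequence c.1678C>T, and breed only those with an unmixed C on the coding strand. Evidence on prevalence is limited to one colony, so determine your own status directly.

The same equation applies to untested recessive alleles. Hence, perform OCT on early litters at four and six weeks, and investigate any severely thinned or detached subgroup.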